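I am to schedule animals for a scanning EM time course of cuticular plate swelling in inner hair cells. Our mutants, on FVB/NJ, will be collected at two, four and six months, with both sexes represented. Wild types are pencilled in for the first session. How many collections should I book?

That depends on the score, which rests on shape alone. Such scores admit unrelated objects of similar form, as when pollen software counts stained blobs as living grains and overstates viability.

My extra objects would be normal older plates. In wild-type FVB/NJ, these can widen and acquire a small knob by roughly four months despite good hearing. The evidence is from one colony and the change is unexplained, but it could pass for disease progression.

I will therefore book six collections, covering both genotypes at all three ages, and set each age's criteria on its own controls at matched cochlear positions. I also need spare cochleas and transmission EM time, so that radial sections can separate dense, unbroken plates from interrupted or displaced ones.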